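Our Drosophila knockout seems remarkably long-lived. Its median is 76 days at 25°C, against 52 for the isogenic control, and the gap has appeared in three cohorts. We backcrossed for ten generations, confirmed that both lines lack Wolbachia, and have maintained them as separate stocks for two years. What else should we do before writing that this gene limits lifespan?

Investigate your control first. Healthy flies can reach 70–90 days, so your knockout may merely be normal. Symptomless Nora virus is common, and none of your precautions excludes it. A control losing a third of its lifespan makes an unaffected mutant look 50% longer-lived.

1. Test both stocks by RT-qPCR for Nora and ideally Drosophila A, C, and sigma viruses. Use flies at least three weeks old, a positive control, and a host reference gene.
2. If either is positive, soak embryos from both in 3% bleach for three minutes, then give two one-minute rinses in distilled water. This will not remove sigma.
3. Restore bacteria from fresh food or cultured commensals, never from untested flies' feces.
4. Allow at least two generations and retest. Handle clean stocks separately and test aged flies from every cohort, because reinfection is easy.
5. Repeat three independent cohorts and compare their medians by ANOVA.

If the control catches up, your claim is unsupported, although bleaching alone cannot identify the responsible microbe. If the gap remains, try genetic rescue.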